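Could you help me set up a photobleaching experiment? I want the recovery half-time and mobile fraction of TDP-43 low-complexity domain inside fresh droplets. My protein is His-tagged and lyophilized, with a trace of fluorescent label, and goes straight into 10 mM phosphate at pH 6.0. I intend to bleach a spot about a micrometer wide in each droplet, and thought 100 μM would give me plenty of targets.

Prepared this way, the domain makes smaller droplets at 100 μM than at 40 μM. At your intended concentration they are less than a micrometer across and do not fuse, so your spot would bleach an entire droplet. Recovery would then depend on exchange with the surrounding solution and would not isolate internal mobility.

Make a 40 μM sample and inspect it after 5 min at 25 °C. This concentration gives merging droplets a few micrometers in diameter. Confirm that your labeled mixture does the same. If it disappoints, view a more dilute sample before reaching for more powder. The look of the tube cannot guide you, because 20 and 200 μM have similar turbidity.

Next, choose the largest settled droplets and bleach a central spot, keeping it as small as practical. Subtract background, correct for imaging losses using an unbleached droplet, and normalize to the prebleach intensity. Fit the recovery for half-time and mobile fraction, keeping spot size, droplet size and sample age comparable.

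Run your first bleaching session at 40 μM.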